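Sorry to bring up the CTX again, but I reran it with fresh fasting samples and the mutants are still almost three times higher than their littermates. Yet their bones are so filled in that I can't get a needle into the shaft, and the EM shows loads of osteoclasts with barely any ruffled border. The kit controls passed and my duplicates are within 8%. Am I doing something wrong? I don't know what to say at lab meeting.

I doubt you're doing anything wrong. Serum CTX can be this high in mice whose osteoclasts barely resorb, because it reflects collagen fragments released across the whole body and how fast they are cleared. Filled shafts and abundant osteoclasts with poor ruffled borders are strong evidence of osteoclast-rich osteopetrosis, and I'd trust the bones.

There are three explanations worth considering, with my best bet first:

- Far more osteoclasts on far more bone surface may each be degrading a little collagen without clearing mineralised tissue effectively. Count them on TRAP sections. You can measure TRAcP 5b in leftover serum, but dividing CTX by it isn't a safe correction, since whatever disrupts the ruffled border may also impair TRAP secretion. A low ratio would support a defect, but a normal or high one wouldn't exclude it.
- The fragments may be cleared slowly, particularly if the mutants are sick or dehydrated. Serum urea and creatinine will screen for that.
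- Something in mutant serum may be distorting the assay, which kit controls and duplicates wouldn't reveal. Check that twofold and fourfold dilutions give the same corrected value.

I wouldn't repeat the same serum test again. Make the call by growing osteoclasts from mutant and littermate spleens, since you can't flush the marrow. Seed equal numbers on bone slices with about 25 ng/mL M-CSF and 50 ng/mL RANKL, using about six mice per genotype. After ten to fourteen days, measure pit area and CTX in the medium, both per osteoclast, with a cell-free slice for background.

Plenty of cells with few pits would confirm an intrinsic defect, even if the source of the serum CTX remains unexplained. If they resorb normally, look at the bone environment, which you could test by transplanting mutant spleen cells into wild types.

At lab meeting, you could say: "The mutants look osteopetrotic, with abundant but structurally defective osteoclasts. Serum CTX is reproducibly high, which is compatible with failed resorption and may reflect their number, so I'm testing resorption per cell directly."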